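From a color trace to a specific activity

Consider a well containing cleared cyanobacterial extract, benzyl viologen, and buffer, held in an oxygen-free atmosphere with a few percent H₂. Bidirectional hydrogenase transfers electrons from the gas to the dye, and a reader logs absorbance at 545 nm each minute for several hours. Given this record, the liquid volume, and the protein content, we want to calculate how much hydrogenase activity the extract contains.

Let k be the absorbance of 1 mM reduced dye, measured in the same well geometry after reduction with titanium(III) citrate. A blank-corrected slope of s per minute means that s/k mM accumulates each minute, or sV/k µmol in V mL. Each H₂ reduces two viologens, so for m mg of protein:

Activity = sV ÷ (2km), in µmol H₂/min/mg.

However, s reflects only the enzyme currently active, minus any dye reoxidation. The active fraction is unknown, and excluding air does not hold it constant. Untreated extract can run at half its attainable speed and halt in roughly half an hour. Arithmetic cannot recover that loss, so the sample must be treated first.

1. Small inhibitors or residual oxygen probably limit the active fraction, which calls for separation by size. Condition a 5 mL desalting column with 25 mL of anoxic 50 mM phosphate, pH 6.8, with 10% glycerol. Add 0.5 mL of extract and elute anoxically in about 2.5 mL.
2. Desalted enzyme still fades, and thiols probably favor its reactivation. Measure the eluted protein, then make it 0.5 mg/mL in 2.5 mM freshly dissolved reduced glutathione.
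3. Rates depend on conditions, so fix them at one part extract to ten parts H₂-equilibrated buffer, 30°C, and 1 mM dye. Glutathione falls to about 0.23 mM, so try supplementing the mix to 2.5 mM as well.
4. Lags and decay make s vary. Record 200 minutes within the linear absorbance range, and evaluate the formula for the earliest and steepest 30-minute windows and for minutes 120–150.
5. Other reactions can contribute to s. Test thiol alone and hydrogenase-free extract for dye reduction, and test the latter for bleaching of prereduced dye.

The result is a net rate, possibly below H₂ saturation. The proposed mechanisms remain unproven, so check the benefit by assaying portions taken before step 1, after it, and after step 2.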